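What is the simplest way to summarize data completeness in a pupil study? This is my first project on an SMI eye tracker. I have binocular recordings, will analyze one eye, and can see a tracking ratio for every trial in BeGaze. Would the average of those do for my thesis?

Count the valid samples yourself in your chosen eye, meaning raw samples with positive diameter and no blink label. Divide by the sampling rate for seconds, and by trial length again for coverage. Check blink lengths too, provisionally discarding trials with one exceeding five seconds, then report median and minimum seconds.

Averaging ratios overstates completeness because SMI doesn't subtract blinks, and apparently even very long signal losses can receive that label. Clean recordings may differ only by ordinary blinking, but you will only know by comparing your coverage with the ratios.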